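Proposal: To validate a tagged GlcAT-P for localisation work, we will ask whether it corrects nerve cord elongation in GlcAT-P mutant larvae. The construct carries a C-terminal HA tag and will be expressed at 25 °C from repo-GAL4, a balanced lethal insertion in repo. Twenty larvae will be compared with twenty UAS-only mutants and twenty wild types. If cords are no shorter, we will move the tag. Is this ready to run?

Review: Your control turns expression off by removing an entire component. That also removes whatever else the component does, and the comparison then reports both changes as one. Enzymologists encounter this when omitting a ubiquitin carrier protein stops a reaction, although a chemically dead carrier can support it, by means still unknown. The omission tests presence as well as function.

Your driver's presence means a disrupted copy of a gene governing glial differentiation. In GlcAT-P mutants, expect it to lengthen the cord by something approaching half. That estimate has little data behind it, and repo dosage has not been separated from GAL4 or linked variants as the cause. Even so, a functional protein could shorten the cord considerably and only draw level with your control. You would then rebuild a good construct.

Please revise before starting. Add homozygous mutants with one copy of the same driver chromosome and no construct, matching any imaging reporter, and judge rescue by how much shorter the expressing larvae's cords are than theirs. Keep the UAS-only group for investigating leak. Since glial rescue is not assured, run the untagged enzyme too, and move the tag only if that improves on the driver-carrying mutants while the tagged version does not.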